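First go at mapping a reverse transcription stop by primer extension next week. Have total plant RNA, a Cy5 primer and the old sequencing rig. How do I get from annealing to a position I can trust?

Run your extension beside a dideoxy ladder made with the same Cy5 primer, ideally annealing 50 to 150 nt downstream of the expected stop.

- Mix 5 to 10 µg of DNase-treated RNA (1 to 2 µg for rRNA) with 1 pmol of primer. Heat at 65 °C for five minutes, then cool slowly to 50 °C.
- Add buffer, DTT, RNase inhibitor, 0.5 mM dNTPs and SuperScript III to 20 µL. Extend at 50 °C for 45 minutes.
- Destroy the RNA in 0.1 M NaOH at 95 °C for three minutes, neutralize promptly and ethanol precipitate.
- Make four ladder lanes by cycle sequencing a PCR product of the region.
- Heat samples in formamide, run on a prewarmed 8% urea gel and scan. Omit blue dyes, which fluoresce in the Cy5 channel.

The matching ladder band gives the last nucleotide copied, as its complement. A blocking modification usually lies one nucleotide further toward the RNA's 5' end.

Include a primer-only lane and an unmodified in vitro transcript. A stop that also appears in the transcript, or fades at 55 °C, suggests structure. Trust the position once a second primer and a fresh RNA prep agree, allowing for reverse transcriptase sometimes adding an untemplated base at RNA ends. If the signal is faint, enrich your target, using poly(A) selection for mRNA.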